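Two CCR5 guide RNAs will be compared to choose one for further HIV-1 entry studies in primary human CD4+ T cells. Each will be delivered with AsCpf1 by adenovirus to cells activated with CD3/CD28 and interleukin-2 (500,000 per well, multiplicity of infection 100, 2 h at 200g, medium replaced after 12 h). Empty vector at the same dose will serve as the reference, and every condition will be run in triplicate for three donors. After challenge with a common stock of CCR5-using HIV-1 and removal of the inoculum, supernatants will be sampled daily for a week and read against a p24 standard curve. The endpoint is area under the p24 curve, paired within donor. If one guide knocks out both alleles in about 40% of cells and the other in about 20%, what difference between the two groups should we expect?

The 40% guide should give the smaller p24 area, by roughly a quarter or more, with both guides below empty vector. It leaves 60% of susceptible cells available against 80%, a ratio of 0.75. Successive infection rounds can widen that gap, while exhaustion of target cells narrows it again.

Cell loss from editing could also lower p24, but both groups share the vector dose, nuclease and handling, and cutting one locus usually costs little growth. Reversing the ranking would require the weaker guide alone to remove roughly a quarter of the cells or more, which is unlikely. The guide with consistently lower area within donors will therefore go forward.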